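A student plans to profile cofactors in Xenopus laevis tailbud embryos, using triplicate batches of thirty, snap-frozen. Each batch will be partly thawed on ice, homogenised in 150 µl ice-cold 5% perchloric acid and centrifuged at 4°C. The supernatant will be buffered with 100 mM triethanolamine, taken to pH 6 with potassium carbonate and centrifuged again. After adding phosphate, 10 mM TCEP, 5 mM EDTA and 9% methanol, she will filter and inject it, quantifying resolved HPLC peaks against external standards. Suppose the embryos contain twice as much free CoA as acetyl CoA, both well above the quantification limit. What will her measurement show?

I'll picture an acetyl CoA molecule in one of these embryos. Snap-freezing stops its turnover, and its first vulnerable moment is the partial thaw, when damaged compartments could bring it into contact with thioesterases. These pools turn over quickly in a warm, living embryo, so a long, complete thaw would worry me. Here, though, the material is still partly frozen and near zero when acid arrives. To move the ratio from 2:1 to 3:1, a quarter of the acetyl CoA would have to become free CoA. That seems unlikely in a brief softening on ice, provided she homogenises promptly.

Next the molecule meets cold perchloric acid. Thirty embryos contribute roughly 30 to 50 µl, so the acid remains strong enough to precipitate the enzymes. Could the chemistry itself break the thioester? Short-chain acyl CoAs tolerate cold acid well over this timescale, and both compounds stay in the supernatant. Alkali is the greater danger, but triethanolamine guards against overshoot as carbonate is added, and the endpoint of pH 6 is close to where these molecules are most stable. I would expect losses of roughly a few percent, with liquid trapped in the pellets removing both compounds about equally.

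Then comes the wait for injection, when free CoA could oxidise to disulfides and disappear from its peak. The mildly acidic pH slows that, EDTA binds the metals that catalyse it, and TCEP reverses it without the thiol exchange that a thiol reductant could cause. TCEP will also recover any soluble CoA disulfides originally present, but these should be minor in healthy, reducing cytoplasm.

I expect her measurement to show about twice as much free CoA as acetyl CoA, once each peak is converted using its own standard and the dilutions are included. Absolute amounts may be slightly low through handling losses, but the ratio should hold.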